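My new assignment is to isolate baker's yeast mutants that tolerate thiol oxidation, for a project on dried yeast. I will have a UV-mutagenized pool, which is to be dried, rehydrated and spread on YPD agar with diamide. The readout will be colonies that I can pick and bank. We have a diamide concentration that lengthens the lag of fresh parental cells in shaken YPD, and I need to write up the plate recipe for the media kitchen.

That flask concentration could give me blank plates. In heat-shocked Bacillus subtilis DB430 ΔlipA libraries, a fifth of the diamide dose that only delays the unshocked parent in broth prevents colonies on selection agar for 40 hours. I don't know the ratio for yeast, so I'll request fresh YPD plates in twofold steps from the flask dose down to about a thirtieth, plus diamide-free ones. They get the real dried and rehydrated pool at screening density. I'll read at 16, 24 and 40 hours, continuing if the control is slow, and order the full batch at the dose giving sparse, discrete colonies.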